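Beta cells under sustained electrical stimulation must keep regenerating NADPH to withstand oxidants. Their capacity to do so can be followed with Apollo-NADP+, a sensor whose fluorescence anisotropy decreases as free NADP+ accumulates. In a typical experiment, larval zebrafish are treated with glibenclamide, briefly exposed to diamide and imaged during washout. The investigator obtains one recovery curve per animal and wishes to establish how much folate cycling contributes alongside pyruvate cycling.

The stressor and the inhibitor require different exposure times. Apply 20 µM glibenclamide for eight hours, and introduce 50 µM methotrexate or vehicle one hour before imaging. Record baseline, 10 mM diamide and washout for five, five and ten minutes respectively.

Simultaneous dosing is misleading because methotrexate has a second, slower action. Besides blocking folate cycling, it can inhibit NAD kinase, and may thereby prevent the stress-induced growth of the NADP+ pool that makes the block visible. A uniformly brief treatment is also unsuitable, since cells need time to adapt.

Fit the washout phase with an unconstrained endpoint and calculate r(20 min) − r(5 min), where r is anisotropy. A folate contribution appears as a negative shift relative to vehicle, with no detectable change in the time to half of the animal's own recovery. Blocking pyruvate cycling, by contrast, lengthens that time.

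Include unstressed animals and a continuous methotrexate group, neither of which should show the deficit. The kinase account rests on sensor responses and requires confirmation by direct measurement of NADP pools.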